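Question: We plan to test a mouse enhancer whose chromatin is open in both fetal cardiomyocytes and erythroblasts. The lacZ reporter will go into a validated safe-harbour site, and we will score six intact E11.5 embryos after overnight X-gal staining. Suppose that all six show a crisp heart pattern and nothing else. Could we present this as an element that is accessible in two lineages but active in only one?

Best answer: Most people would first worry about position effects, but your validated integration site takes care of variation from random insertion.

I would look at where your negative evidence comes from. Half of the claim depends on seeing no dye in a tissue that is already coloured and that adjoins a stained one. In such places a real signal can blend into the background or seem to belong to the neighbour, and neither mistake makes the specimen look doubtful.

At E11.5, erythroblasts crowd the liver, directly below the heart. Whole-mount scoring can miss liver activity, probably because of that colour and position. How often is unknown, but a heart-positive enhancer that is open in erythroblasts is a prime candidate. You could be describing "accessible but inactive" chromatin that is active after all. Accessibility alone cannot decide the matter either way.

Section before you call the liver negative, however crisp the pattern. Dehydrate in ethanol and move into wax through paraffin:alcohol mixtures, telling your histology service explicitly to use no xylene, since it can dissolve the X-gal product. Cut 5 µm sections through heart and liver. Use sections without counterstain to find the blue, and haematoxylin and eosin to identify the cells, especially the round, dark erythroblasts in the sinusoids. Compare with a nontransgenic embryo and confirm that the heart stain survived. Call the liver active if its cells are stained on at least two sections in each of two independent embryos.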